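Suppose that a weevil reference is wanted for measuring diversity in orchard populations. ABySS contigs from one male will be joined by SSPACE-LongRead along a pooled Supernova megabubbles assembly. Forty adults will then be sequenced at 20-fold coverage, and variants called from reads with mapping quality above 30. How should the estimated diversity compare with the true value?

The reference draws on a second assembly in which a locus can appear more than once. Such extra versions can pass into whatever is built from them, and acquire addresses of their own.

Here the megabubbles guide carries both haplotypes of phased regions, with pooling probably adding to the excess. Reads will either match two places equally and fail the filter, or separate by allele. Variants will be missed, so diversity will probably be underestimated.

Clean starting contigs do not prevent this, and many or most complete BUSCOs may be falsely duplicated. Build the guide from one weevil instead, using a single pseudo-haplotype from a pseudohap2 export. It may still harbour extra alleles, so inspect it for duplicated BUSCOs, half-depth regions and length above that weevil's k-mer estimate. If these show retained copies, use Purge Haplotigs and recheck before scaffolding and mapping the forty adults.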